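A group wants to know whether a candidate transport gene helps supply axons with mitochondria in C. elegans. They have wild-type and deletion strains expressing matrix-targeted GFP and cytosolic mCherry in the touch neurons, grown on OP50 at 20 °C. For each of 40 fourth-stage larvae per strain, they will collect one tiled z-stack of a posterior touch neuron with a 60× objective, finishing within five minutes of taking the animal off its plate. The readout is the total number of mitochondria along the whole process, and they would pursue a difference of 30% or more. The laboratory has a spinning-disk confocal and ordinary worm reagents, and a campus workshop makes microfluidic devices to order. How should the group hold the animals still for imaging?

The usual method is a drop of levamisole on an agarose pad, so the issue is whether it could change the number of mitochondria counted. Anesthetics can alter axonal transport, which would matter for velocities or run lengths. Here the readout is a standing population built up over many hours, most of it stationary at any moment. Even a complete halt in transport for five minutes should add or remove very few mitochondria from the whole process, far short of a 30% difference.

Fragmentation could change the count faster, because it turns one object into several without any delivery. That is a reason to pass over sodium azide, which inhibits respiration and can alter mitochondrial shape. Levamisole instead paralyzes by activating acetylcholine receptors on body wall muscle, and there is little reason to expect a brief exposure to fragment neuronal mitochondria appreciably. It does shorten the body, which could distort a density per unit length, but the total along the process is unaffected by shortening. Nothing stated suggests that the deletion would change the drug response enough to bias that total.

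Residual movement could cause missed or duplicated objects where tiles meet. However, a spinning disk acquires stacks quickly, paralyzed larvae lie well under a coverslip, and the mCherry channel provides a continuous outline for joining tiles. Oxygen depletion and drying are mainly concerns for prolonged mounting, and these animals will be finished within five minutes.

Drug-free restraint therefore has little to offer. Polystyrene beads on stiff pads would work, but they introduce compression and can allow twitching. A custom microfluidic device would be valuable for long recordings or repeated imaging of one animal, whereas for 80 single stacks it adds fabrication and loading time without removing any likely source of error.

The group should mount both strains in levamisole on agarose pads under a coverslip, using typical values of about 5 mM in M9 buffer and 2 to 5% agarose, and image as planned. Confidence is high that this is adequate for the difference they want to detect.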